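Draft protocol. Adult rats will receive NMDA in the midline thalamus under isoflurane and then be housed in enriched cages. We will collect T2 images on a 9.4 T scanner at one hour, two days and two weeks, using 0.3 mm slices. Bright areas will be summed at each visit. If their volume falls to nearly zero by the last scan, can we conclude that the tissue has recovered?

Comments. The outcome here is a temporary response to injury. Such a response can clear whether the cells beneath it live or die, so its disappearance says little about their fate.

In your images that response is oedema. At 7 T, brightness can be greatest at one hour, at roughly five times the eventual lesion, and gone by two weeks despite permanent neuronal loss. I suspect your scanner will show a similar decline, and you would be describing a neuron-free region as healed. The timing and ratio may differ at 9.4 T, and other labs' findings are mixed, so check both. I suggest these changes:

1. Add vehicle controls, which should show only a trace of brightness beside the needle track.
2. Keep the one-hour scan to distinguish successful infusions from failures, setting the cutoff against your own histology.
3. After the last scan, stain 40 µm sections for NeuN. Avoid relying on low-power cresyl violet, which can miss about half the damage, perhaps because it also stains glia, and can give still lower estimates after months.
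4. From a random start, outline the neuron-free zone, including gliosis, on every fourth section. Multiply the summed area by 0.16 mm and report that as the final damage.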